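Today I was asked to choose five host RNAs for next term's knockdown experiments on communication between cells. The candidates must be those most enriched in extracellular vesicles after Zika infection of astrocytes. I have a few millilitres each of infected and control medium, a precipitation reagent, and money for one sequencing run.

Most people would precipitate, sequence and discard viral reads. However, host RNA associated with virions could then make my shortlist.

I need to open the heat-sensitive virions while sparing vesicles. Both clarified media will get 1 U/mL RNase A, followed by an hour at 56°C and a cold 15-minute spin at 3,000 × g. Then I will precipitate the supernatants. Skipping the enzyme would leave viral RNA even with infectivity gone.

I cannot assume Zika behaves like West Nile, so I will first check plaques, viral RT-PCR and vesicle survival on spare aliquots.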